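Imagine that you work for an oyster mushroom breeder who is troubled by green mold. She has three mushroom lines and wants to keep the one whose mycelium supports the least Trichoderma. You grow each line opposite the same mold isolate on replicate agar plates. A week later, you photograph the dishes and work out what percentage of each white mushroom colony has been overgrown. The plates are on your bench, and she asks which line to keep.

Before you answer, picture a colony from the side. Mold may be piled thickly on top, or threaded along the agar beneath clean white mycelium. Its route can depend on the host, so your whitest line need not contain the least mold. We have little evidence on how large that error is, and vertical sections of spare plates will help you check your own lines.

To measure the amount, lift everything inside the mushroom colony's boundary, especially the bottom layer. Weigh it, freeze it, homogenize it and extract DNA from a weighed portion. Now run absolute qPCR with Trichoderma-specific primers, confirming that none of the mushroom lines amplifies alone and that their extracts do not inhibit the reaction.

Plot Cq against log10 copies for known tenfold standards. With intercept a and slope b, each reaction contains 10^((Cq − a)/b) copies. Multiply by the dilution factor, elution volume over template volume, and harvested mass over extracted mass. Compare those totals on a log scale, one per plate, remembering that spores and dead hyphae count too.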